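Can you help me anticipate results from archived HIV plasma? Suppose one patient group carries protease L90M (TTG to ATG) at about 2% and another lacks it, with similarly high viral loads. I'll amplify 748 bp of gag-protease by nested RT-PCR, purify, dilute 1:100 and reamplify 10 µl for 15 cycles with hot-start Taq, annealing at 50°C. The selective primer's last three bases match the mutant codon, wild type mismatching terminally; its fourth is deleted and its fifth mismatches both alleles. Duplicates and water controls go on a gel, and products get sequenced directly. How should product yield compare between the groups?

A misleading result with clean controls would most plausibly come from priming on wild-type DNA. Water cannot reveal this, duplicates would reproduce it, and sequencing would not settle it, because the primer writes the mutant codon into every product.

With 2% mutant, wild type is about 50 times more abundant, so it would need to prime at roughly 2% of the mutant efficiency to contribute equally. A terminal mismatch alone can leak that much. Here, however, the adjacent deletion and mismatch leave only a very short paired end, making the terminal mismatch much harder to extend, and Taq cannot proofread it away. Discrimination of several hundredfold or more is a reasonable rough expectation, even at 50°C.

Saturation could still hide the difference. The diluted input is roughly 2–5 ng, including 40–100 pg of mutant. Fifteen cycles allow at most about 33,000-fold amplification, and considerably less in practice because initial priming is inefficient even on the mutant. That should give a visible mutant band without letting background catch up. Polymerase errors during the nested PCR could also create ATG, but this particular substitution should be roughly 0.1% or less, well below 2%.

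The group carrying L90M should therefore give clearly more product, plausibly around tenfold or more, while the other gives a faint band or none. A known wild-type template run alongside would define that background, so that a faint band is not scored as a rare mutant.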